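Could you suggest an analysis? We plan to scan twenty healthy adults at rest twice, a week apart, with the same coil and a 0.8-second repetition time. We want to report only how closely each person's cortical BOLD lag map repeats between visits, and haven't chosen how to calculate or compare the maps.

Your maps will show timing through a readout with delays of its own, and uneven delays can make simultaneous events look sequential. In cortex, lag most likely reflects local hemodynamic response timing more than blood travel. The pattern can appear under synchronous stimulation and within networks, surviving global regression. Labs' results are mixed, so anyone inferring travel should check against a synchronous stimulus.

That misreading requires a claim about what causes the lag, however, and you are asking only whether it repeats. The answer is the same whatever its source.

Use ordinary lag mapping. Filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and find each voxel's best shift within ±6 seconds against the gray matter mean. Keep peaks above about 0.3, subject to an autocorrelation-adjusted null, and correlate each person's two maps over shared voxels.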